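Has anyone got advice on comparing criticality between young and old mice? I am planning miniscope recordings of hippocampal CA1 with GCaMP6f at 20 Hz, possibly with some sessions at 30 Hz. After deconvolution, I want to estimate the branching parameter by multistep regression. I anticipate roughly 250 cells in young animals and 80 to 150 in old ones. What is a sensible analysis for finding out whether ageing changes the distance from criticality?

The standard approach is to fit every cell from each mouse and compare the values, trusting multistep regression to cope with subsampling. Its weakness is that the estimate can depend on cell count, and your counts will track age. In larval zebrafish habenula imaged with nuclear GCaMP6s at about 15 Hz, estimated m falls as neurons are taken away. That probably comes from adding up spikes from a small, fixed set of cells in slow frames, which can cause underestimation in a simulated lattice. With your region, indicator and deconvolution, it is a risk to test for in your own recordings.

Begin with the ordinary all-cell fit for each mouse. Because you may mix frame rates, compare autocorrelation times, τ = −Δt/ln(m), where Δt is 50 ms at 20 Hz and about 33 ms at 30 Hz. Raw m would differ between those rates even for identical dynamics.

Next comes the most important part. From each mouse, pick random sets of, say, 25, 50, 75, 100, 150 and 200 cells, as far as its total allows. Make several dozen picks per size, sum the activity, refit, and plot average m against size. Don't borrow a safe cell number from another preparation.

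If the plots are flat from your lowest yield to your highest, you can use all your cells and test for age as you intended.

If they are still heading upward at a mouse's full yield, its m is a possible lower bound. The first thing I would try is a second age comparison with the same number of cells from everyone, as high as practical, perhaps 80. Average over random picks, and see whether the difference also holds at other numbers.

Equalising throws away cells, drops mice that fall short, and can leave a bias that changes with the true m. So put both comparisons in your write-up, and pursue an ageing effect if it holds up at equal counts.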